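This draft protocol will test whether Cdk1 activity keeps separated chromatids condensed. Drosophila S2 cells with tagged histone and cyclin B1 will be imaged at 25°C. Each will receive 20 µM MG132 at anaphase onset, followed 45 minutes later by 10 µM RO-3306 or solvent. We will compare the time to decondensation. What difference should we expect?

The design takes for granted that the first treatment works promptly. Where a response develops slowly, a standard allowance expires before it appears. Rat brain slices, for instance, acquire the ability to weaken synapses over hours after cutting, and aged ones tested on a younger animal's schedule look deficient.

Here cyclin B will disappear before the proteasome is blocked. Both groups will have exited before the second addition, so expect no difference, which would say nothing about Cdk1.

Onset dosing suits human U2OS and RPE1 cells, but S2 cells need about 30–60 minutes' lead, probably because of slow uptake. Revise as follows.

1. Mark many metaphase cells and record a baseline round.
2. Add 20 µM MG132, leave it in, and image every five minutes.
3. Keep cells entering anaphase 30–60 minutes later, confirming this thinly tested window by their persistent condensation and cyclin B1.
4. After 30–60 minutes of arrest, add RO-3306 or solvent. The inhibitor should trigger almost immediate exit.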